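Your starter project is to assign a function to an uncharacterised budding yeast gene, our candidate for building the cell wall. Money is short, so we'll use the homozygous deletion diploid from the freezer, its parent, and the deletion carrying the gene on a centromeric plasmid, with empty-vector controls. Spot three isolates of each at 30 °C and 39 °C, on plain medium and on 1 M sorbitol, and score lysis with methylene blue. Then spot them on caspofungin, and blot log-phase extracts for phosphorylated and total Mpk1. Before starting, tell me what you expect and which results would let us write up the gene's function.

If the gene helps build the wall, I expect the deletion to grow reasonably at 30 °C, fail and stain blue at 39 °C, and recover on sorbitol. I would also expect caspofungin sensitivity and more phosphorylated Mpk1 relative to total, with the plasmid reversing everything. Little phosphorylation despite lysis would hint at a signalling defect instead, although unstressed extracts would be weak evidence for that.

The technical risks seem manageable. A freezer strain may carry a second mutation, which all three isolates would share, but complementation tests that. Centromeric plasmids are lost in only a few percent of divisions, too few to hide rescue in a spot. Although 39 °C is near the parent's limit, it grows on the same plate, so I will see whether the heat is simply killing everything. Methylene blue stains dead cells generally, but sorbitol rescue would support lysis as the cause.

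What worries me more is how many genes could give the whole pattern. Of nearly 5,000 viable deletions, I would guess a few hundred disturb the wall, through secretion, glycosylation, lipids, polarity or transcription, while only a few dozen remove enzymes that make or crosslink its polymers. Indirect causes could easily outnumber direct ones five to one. Even that count assumes the wall is faulty. Which of my assays actually examines it? None does, since each reports how the cell copes with the load on its wall, and that load comes from turgor. Too much internal solute, most plausibly glycerol, could produce lysis in the heat, rescue by sorbitol, Mpk1 activation and a greater need for the enzyme that caspofungin inhibits. I cannot say how often this happens, but complementation would not distinguish it from defective construction.

I'll start with the plates and blot as proposed. If they come out as expected, I'll compare glycerol per cell and the rate of lysis in Zymolyase across the same strains, which costs little. An easily digested wall with normal glycerol would justify proposing a role in wall integrity, direct or indirect. A resistant wall with raised glycerol would instead favour a role in controlling glycerol. Without agreement between those results, our write-up must say that the mutant has wall stress and leave both weakness and excess pressure open.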